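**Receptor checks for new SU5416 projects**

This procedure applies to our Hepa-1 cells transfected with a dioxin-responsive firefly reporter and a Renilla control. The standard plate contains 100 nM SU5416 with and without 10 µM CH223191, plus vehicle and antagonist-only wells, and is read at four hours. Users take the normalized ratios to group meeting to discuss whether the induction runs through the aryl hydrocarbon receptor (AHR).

Base the conclusion on AHR-deficient cells, and expect the combination wells to stay nearly as bright as SU5416 alone. This agonist needs AHR but mostly evades CH223191 in short hepatoma assays, even at a hundredfold excess. The evidence is sparse and other groups' findings vary, so confirm the behavior here.

1. Measure time and dose dependence first, because the response is transient and 100 nM may saturate it.
2. Test graded antagonist doses against SU5416 and against 1 nM of the dioxin TCDD. Blocking TCDD shows that the reagent works.
3. Test graded SU5416 doses, some below the EC50, with and without 10 µM antagonist. This helps separate simple competition from ligand selectivity.
4. Report (combination − antagonist alone) / (agonist alone − vehicle) with a confidence interval, because small drops are easily missed. Budget about 16 × (SD / difference)² independent replicates per group.
5. Compare receptor-deficient cells with wild-type or restored cells, and confirm in cells lacking the partner protein ARNT. These comparisons reveal dependence even when the antagonist fails.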